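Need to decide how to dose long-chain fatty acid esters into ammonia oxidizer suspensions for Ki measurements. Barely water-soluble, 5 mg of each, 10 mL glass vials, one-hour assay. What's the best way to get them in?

I'd try solvent-free dosing first. Add the ester to the empty vial in acetone, evaporate completely, and shake with buffer before adding cells. This delivers less predictably, so measure what dissolves.

If delivery is unreliable, make 1,000-fold stocks in DMSO and inject 2 µL into 2 mL of stirred suspension with a glass syringe. Dissolve at about 10 mM, warming gently, and do the serial dilutions in DMSO. Even this 0.1% can lower both Km and Vmax in ammonia-oxidizing bacteria, which could skew your Ki and inhibition pattern. The effect varies between labs and organisms, so compare full ammonium curves for matched vehicle and solvent-free controls, and use less DMSO if they differ.

Methyl-β-cyclodextrin helps with persistent precipitation, though it lowers the free concentration and needs its own control.

Either way, use PTFE-lined caps, check for cloudiness in cell-free buffer and stay below that dose. Keep cell density fixed and report an apparent Ki, since these esters partition into membranes.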